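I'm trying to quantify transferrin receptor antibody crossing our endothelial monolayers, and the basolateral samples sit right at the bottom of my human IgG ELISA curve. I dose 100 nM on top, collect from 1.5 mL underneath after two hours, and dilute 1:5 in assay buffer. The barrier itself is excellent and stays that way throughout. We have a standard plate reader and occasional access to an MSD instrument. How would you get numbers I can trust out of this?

I'd move the assay to the MSD and drop the 1:5 dilution. Very little antibody crosses a tight monolayer in two hours, so low readings are expected. Your dose is about 15 µg/mL, and assuming 0.5 mL on top, 0.01% transfer would give 0.5 ng/mL underneath. Dilution takes that to 0.1 ng/mL, below the useful range of many ELISAs.

Try the easy changes with your current ELISA first, since they may be enough. Run samples neat or at 1:2, with standards in the same medium, and extend collection to four to six hours, checking resistance at the end. Together, these could give you roughly five to fifteen times the concentration in the well. You can also reduce the lower volume to about 1 mL if the membrane stays in contact, lowering the top volume to keep the levels matched.

On the MSD, a human IgG sandwich assay should reach tens of pg/mL. Collect into low-binding tubes, include 0.1% BSA if your transport buffer is protein-free, and freeze aliquots at minus 80 °C so you can measure several experiments in one booking. If you can't get access, a chemiluminescent ELISA is a good fallback, provided your reader measures luminescence.

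On either platform, make the standard curve from your own antibody. Spike it into cell-conditioned basolateral medium at the levels you expect, and take your quantification limit as the lowest concentration giving 80 to 120% recovery with a CV under 20%. Aim for samples at least threefold above that.

To show that the crossing is receptor-mediated, run a matched nonbinding IgG at 100 nM, with at least three filters per antibody. That control will probably read lower still, so it sets the sensitivity you need. Include a coated cell-free insert to reveal losses to the filter, and measure the donor solution so you can report apparent permeability or percentage transferred.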